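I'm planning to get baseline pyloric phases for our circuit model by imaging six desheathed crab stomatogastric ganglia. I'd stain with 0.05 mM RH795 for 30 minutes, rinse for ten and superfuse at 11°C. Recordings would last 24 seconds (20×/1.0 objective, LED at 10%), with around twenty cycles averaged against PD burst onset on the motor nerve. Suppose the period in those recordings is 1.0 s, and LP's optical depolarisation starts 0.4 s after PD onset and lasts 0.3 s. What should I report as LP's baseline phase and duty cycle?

The arithmetic is a delay of 0.4 s and a duration of 0.3 s, each divided by a 1.0 s period, so what I need to settle is whether those times represent the undisturbed circuit.

My first thought is that illuminating a membrane-bound dye can generate reactive oxygen and alter excitability, which might shift the rhythm only while I am watching it. To matter for a model, that would have to move LP by something like 0.05 of a cycle, or 50 ms, which is roughly the scale of variation between animals. RH795 is a comparatively gentle dye, the staining is modest and followed by a rinse, and the exposure is only 24 seconds at a low LED setting. The objective does concentrate the light, but I would expect trouble mainly with prolonged or repeated illumination. Pyloric phases also tend to hold steady through modest changes in period. I therefore think a meaningful shift is unlikely, and the nerve recording already allows a comparison of the cycles just before and during illumination.

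I also wonder about what the optical signal measures. Averaging twenty cycles emphasises the slow wave and smears out individual spikes, and the depolarisation can begin somewhat before firing does. That is a matter of matching definitions, so I would state the threshold used and apply it to the model's voltage trace too. If the model is scored on first and last spikes, I would take those from the LP unit on the nerve.

I would report an LP onset phase of 0.40 relative to PD burst onset and a duty cycle of 0.30, giving an offset phase of 0.70, at a period of 1.0 s and 11°C. These are reasonable baseline values, described as the timing of LP's optical depolarisation, with the spread across the six ganglia alongside.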